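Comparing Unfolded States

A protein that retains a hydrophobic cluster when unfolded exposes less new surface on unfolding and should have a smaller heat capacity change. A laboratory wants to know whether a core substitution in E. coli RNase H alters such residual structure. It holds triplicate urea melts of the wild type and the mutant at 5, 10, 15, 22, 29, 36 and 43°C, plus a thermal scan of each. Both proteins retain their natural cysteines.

The customary analysis fits every free energy for each protein and subtracts the two ΔCp values. Its weakness is that the wild type's apparent ΔG stops falling below 15°C, even with reducing agent. Including that region can lower ΔCp by something like a quarter. If the mutant is affected differently, the unequal bias could create or conceal an apparent change in residual structure. Treat each protein separately, as follows.

1. Confirm equilibration. Cold samples need at least a night. If warm samples aggregate, incubate them more briefly and verify that midpoints at different incubation times match within about 0.1 M.

2. Set aside 5 and 10°C. Fit the other five temperatures to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using kelvin. Here Ts locates the stability maximum and ΔHs is the unfolding enthalpy at Ts.

3. Predict the withheld values. Omit and report a cold range that departs systematically by more than replicate scatter and prediction uncertainty allow. Reinstate points that agree, since they sharpen the estimate considerably.

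4. Move the lower limit upward in stages. A plateau reveals itself as a ΔCp that climbs and then steadies. Never borrow the limit from a cysteine-free construct, because the anomaly requires one particular cysteine.

5. Use a thermal midpoint as a ΔG = 0 point only if the scan is reversible, for example with 80% or more of the CD signal returning on cooling. Do not expect the wild type to qualify at pH 5.5.

6. Resample replicates within each temperature and refit to obtain an interval for the ΔCp difference. Resampling cannot detect a wrong model, so examine residuals too.

Consider a structural interpretation only if the difference exceeds its uncertainty and persists across acceptable cutoffs. The plateau is attributed to a breakdown of two-state behavior, but its mechanism is unknown, and it cannot itself establish residual structure.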